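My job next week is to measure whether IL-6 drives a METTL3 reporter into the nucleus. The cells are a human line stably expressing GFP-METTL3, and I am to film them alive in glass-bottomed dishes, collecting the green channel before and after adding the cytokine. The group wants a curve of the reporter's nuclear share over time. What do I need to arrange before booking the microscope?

A nuclear share is only meaningful if I can see the cytoplasmic protein too. That brings to mind Abcam ab195352, which largely overlooks cytoplasmic METTL3 when used to stain fixed cultured cells, although it passes knockdown validation. If I were immunostaining, I would choose Proteintech 15073-1-AP at 1:100 and back it up with blots of both fractions.

But my light comes from GFP itself. No antibody has to bind anything, so whatever lies behind that staining failure cannot affect these movies. I have no reason to compare antibodies.

What I need is normal live imaging. I will keep the dishes at 37 °C with carbon dioxide, use gentle illumination and avoid saturating nuclei. A vehicle dish will reveal drift unrelated to IL-6, and parental cells will give me the autofluorescence level. For each cell and frame, I will subtract background and divide summed nuclear fluorescence by summed whole-cell fluorescence.

I am booking the microscope and reading the distribution directly from GFP.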